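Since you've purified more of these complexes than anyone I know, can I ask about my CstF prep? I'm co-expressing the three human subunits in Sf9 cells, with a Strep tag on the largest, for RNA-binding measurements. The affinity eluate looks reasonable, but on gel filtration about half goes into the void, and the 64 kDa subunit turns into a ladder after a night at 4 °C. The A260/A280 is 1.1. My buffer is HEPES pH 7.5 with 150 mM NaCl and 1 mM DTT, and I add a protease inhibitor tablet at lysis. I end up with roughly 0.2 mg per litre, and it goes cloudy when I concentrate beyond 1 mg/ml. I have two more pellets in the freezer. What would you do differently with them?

I'd go after nucleic acid first. An A260/A280 of 1.1, against about 0.6 for clean protein, means bound RNA is likely driving the aggregation, and it would spoil your binding measurements. The ladder is probably proteolysis of CstF-64's long, flexible linker. Try this on one pellet, cold and in a single day.

- Lyse in HEPES with 250 mM NaCl, 10% glycerol, 1 mM TCEP, 2 mM MgCl2 and about 25 U/ml Benzonase. Supplement the tablet with 1 mM PMSF and 10 µM each of E-64 and leupeptin, as baculovirus makes a cysteine protease. Avoid RNase A, which carries over.
- Add avidin to block biotin, wash the resin with 500 to 750 mM NaCl, and check that all three subunits stay bound. Include inhibitors and 1 mM EDTA from the washes onward.
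- Dilute to about 150 mM salt just before a heparin column, and elute with a gradient, aiming for a ratio below 0.7.
- Run Superose 6 in 300 mM NaCl with glycerol and TCEP. CstF is elongated and can dimerise, so on Superdex 200 your void may include good complex.
- Freeze aliquots that evening at around 0.5 mg/ml, which is plenty for most binding assays.

If RNA-free material still aggregates, check for excess tagged CstF-77. For future expressions, move the tag to CstF-64 and harvest earlier, above 80% viability.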